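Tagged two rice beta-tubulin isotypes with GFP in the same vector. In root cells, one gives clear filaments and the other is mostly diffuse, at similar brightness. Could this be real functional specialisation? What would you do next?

It could be, but my first bet is that one fusion incorporates poorly. Similar brightness doesn't show that both proteins are intact or folded. I'd consider these causes, in order:

- The tag interferes with that isotype. Try a longer flexible linker or the other terminus. Beta-tubulin is often tagged at the C-terminus, although this can affect tail interactions.
- The construct is faulty or GFP is being cleaved off. Sequence the whole plasmid, check the gene model and run an anti-GFP blot. Expect about 77 kDa for the fusion and 27 kDa for free GFP, which also tends to fill the nucleus.
- Expression exceeds the available alpha-tubulin. Compare dim cells across several independent transformants, and use a weaker or native promoter if filaments appear.
- Incorporation depends on the tissue. Arabidopsis GFP-TUB4 labels shoot microtubules but stays cytosolic in roots. Changing Thr166 to alanine overcomes this, probably by preventing phosphorylation. If your diffuse fusion labels shoots, test the equivalent substitution alongside the original, as it may not work in rice.

Start with the sequencing and blot. Then immunostain roots for alpha-tubulin and GFP. Normal arrays lacking GFP indicate poor incorporation, whereas missing arrays suggest that the fusion disrupts them. Compare the same root zone at room temperature, since chilling depolymerises microtubules.

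If the difference persists, express both isotypes from their own promoters with a small epitope tag, or use isotype-specific antibodies if available. I'd take specialisation seriously if it survives without GFP, then test function by knockout and cross-complementation under the same promoter.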